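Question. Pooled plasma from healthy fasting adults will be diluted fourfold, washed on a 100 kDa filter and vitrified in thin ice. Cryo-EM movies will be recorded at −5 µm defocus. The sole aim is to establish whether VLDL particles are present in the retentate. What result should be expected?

Model answer. The particles will be viewed through residual protein, and such superimposed material can hide a target. To mislead, it must hide something that the question depends on. Washed 100 kDa retentates do keep enough protein to make LDL merely putative, and clearing it on a 35 nm size exclusion column depletes LDL as well.

This question, however, concerns only the presence of VLDL, which is large enough to show through. Missed LDL cannot change that answer.

The work should proceed as planned. Expect a granular background containing filled spheres of roughly 30–80 nm with no bilayer, and perhaps an occasional small vesicle. Accept thin vitreous ice showing those spheres, and report VLDL as detected.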